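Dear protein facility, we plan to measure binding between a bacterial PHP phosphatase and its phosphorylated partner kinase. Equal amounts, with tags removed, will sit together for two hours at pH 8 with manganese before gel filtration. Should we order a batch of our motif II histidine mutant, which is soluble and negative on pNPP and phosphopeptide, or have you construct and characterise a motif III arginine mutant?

Tag-driven association would be most people's concern, but your tags will be gone.

What catches my eye is the long exposure of a substrate to a large amount of nominally dead enzyme. Quantity can make up for very poor catalysis. A crippled biotin-synthesis enzyme, for instance, supports bacterial growth when overproduced, because cells need only traces of the vitamin. Your mutant might similarly strip the kinase while they sit, and you would report binding to a phosphorylated form that was no longer there.

We recommend the arginine-to-alanine mutant. Losing that predicted metal-binding histidine can silence a PHP enzyme on both your test substrates while leaving it about as effective as wild type on the kinase at endpoint. This rests on a single enzyme, so we would test both mutants under your binding conditions, and accept one only if phosphotyrosine per kinase matches a no-enzyme tube. Apply that standard to any later complementation too, since rescue cannot indicate a noncatalytic role without it.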